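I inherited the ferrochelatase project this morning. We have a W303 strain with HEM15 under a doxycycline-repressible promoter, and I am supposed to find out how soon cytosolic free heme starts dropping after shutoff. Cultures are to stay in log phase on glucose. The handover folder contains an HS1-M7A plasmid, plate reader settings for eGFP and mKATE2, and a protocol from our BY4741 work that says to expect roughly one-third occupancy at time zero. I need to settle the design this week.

Resting free heme depends strongly on HAP1. The one-third figure belongs to BY4741, where a transposon partly disables that gene. My strain should have working Hap1, which keeps free heme much lower, apparently in large part because cytosolic catalase removes the peroxide that mobilizes heme. So M7A will probably sit at a few percent before I add any doxycycline, and I could watch it all day without seeing a fall.

I need HS1. It is saturated in BY4741, but in W303 it should be around 70% full.

First I'll verify HAP1. Next I'll measure each sensor's limits in this strain, using depleted cells for empty and permeabilized cells flooded with hemin for full. With R as green over red, occupancy is (R − R_empty)/(R_full − R_empty).

I shouldn't lean hard on that 70%. Little evidence supports it, the advantage of HS1 is an inference, and my promoter swap could shift the baseline. I'll read both sensors without doxycycline and run the time course with whichever sits further above empty relative to its noise. If M7A is low but HS1 is well loaded, I won't call the starting cells heme-starved.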